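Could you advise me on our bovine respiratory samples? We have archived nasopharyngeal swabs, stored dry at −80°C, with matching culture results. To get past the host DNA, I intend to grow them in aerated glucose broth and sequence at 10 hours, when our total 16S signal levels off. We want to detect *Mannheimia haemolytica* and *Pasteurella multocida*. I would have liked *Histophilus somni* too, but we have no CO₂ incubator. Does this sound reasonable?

Keep *H. somni*, and plan provisionally on 14 hours. It can multiply from such swabs without added CO₂ or supplements, although the reason is unknown. Like *P. multocida*, it tends to peak after total 16S has flattened, so stopping at 10 hours could cost you most of its reads. The evidence is slim, so calibrate first.

1. Choose culture-positive and culture-negative swabs for each organism. Give each head 14 mL of brain heart infusion with 1% glucose, stirred vigorously at 35°C under an air-permeable seal.
2. Spin down 1 mL at 0, 8, 10, 12, 14 and 16 hours, continuing if anything is still climbing.
3. Assay equal amounts of DNA by qPCR for each species and for 16S.
4. Split every species' plot by culture result, because negatives can mask an uncommon organism's increase.
5. Use the hour when all three are jointly highest in positives and distinguishable from negatives.

Then validate a read cutoff for each species on independent swabs. Report detection only, as growth in broth distorts the original abundances.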